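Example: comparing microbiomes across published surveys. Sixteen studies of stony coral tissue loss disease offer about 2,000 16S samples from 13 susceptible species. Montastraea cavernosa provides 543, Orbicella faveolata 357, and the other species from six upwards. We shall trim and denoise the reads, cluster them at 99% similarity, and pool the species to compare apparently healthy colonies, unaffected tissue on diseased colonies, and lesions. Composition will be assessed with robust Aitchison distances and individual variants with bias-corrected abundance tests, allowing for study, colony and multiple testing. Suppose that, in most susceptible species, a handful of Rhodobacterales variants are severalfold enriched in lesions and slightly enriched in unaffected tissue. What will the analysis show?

Your two best-sampled corals supply 900 of about 2,000 samples, so a response peculiar to them could pass for a general one. That would mislead if the other hosts showed no change or the opposite one, but you are supposing enrichment in most species. The imbalance therefore weights the size of the estimate without creating the pattern. A species with six samples will simply say little about itself.

Sample handling also does more than deliver DNA. Swabs and syringes favour mucus, whereas scraping and crushing bring in skeleton and host tissue. Preservatives and lysis methods alter recovery, kits contribute stray DNA, and primers can amplify organelle sequences. These effects can be large, but they mostly apply across health states within a study, so your study term absorbs much of them. To mimic your result, they would have to favour the same variants severalfold in lesions across independent laboratories, which is unlikely. Removing organelle reads and using log ratios also limits the effect of lesions containing less host material.

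Trimming and 99% clustering could merge an enriched variant with an unresponsive relative. Over roughly 250 shared bases, this joins sequences differing by about two positions. It would erase the signal only if the unresponsive relatives were much more abundant, so some blurring of identity is likelier than losing the whole handful.

I would expect the analysis to recover those Rhodobacterales clusters as clearly enriched in lesions. Unaffected tissue should be intermediate but closer to healthy colonies, with some of its small increases missing significance. Aitchison distances should show a detectable but modest effect of health state, with overlapping groups and probably more variation due to study and host. Repeating the fit without the two dominant corals should preserve the direction with wider intervals, supporting a disease association shared across hosts, though not establishing cause.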